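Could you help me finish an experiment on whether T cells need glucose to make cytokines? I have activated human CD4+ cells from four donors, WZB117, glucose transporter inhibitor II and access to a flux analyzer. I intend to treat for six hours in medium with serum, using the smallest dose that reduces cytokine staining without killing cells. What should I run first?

First find out whether either drug can stop glycolysis while sparing respiration, which survival won't tell you. In these cells, WZB117 reduces oxygen consumption from 1 µM, yet needs around 100 µM for full glycolytic block. Inhibitor II can also reduce it before blocking fully. The evidence is limited and inconsistent, so check each donor.

1. Measure baseline oxygen consumption and acidification in glutamine-containing, glucose-free medium.
2. Inject vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug, and wait 25 minutes.
3. Divide oxygen consumption by its baseline, then by the corresponding vehicle ratio. This matters most, because any loss here is independent of glucose import.
4. Add glucose to 1 g/L, then confirm glycolysis with 4.5 g/L 2-deoxyglucose. Calculate inhibition as 1 − (treated acidification rise/vehicle rise).
5. Keep only strongly inhibitory doses with respiration and viability within vehicle variation, and recheck them after six hours in serum.

Be prepared for nothing to pass, especially with WZB117. Your cytokine experiment should then rest on removing and restoring glucose.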